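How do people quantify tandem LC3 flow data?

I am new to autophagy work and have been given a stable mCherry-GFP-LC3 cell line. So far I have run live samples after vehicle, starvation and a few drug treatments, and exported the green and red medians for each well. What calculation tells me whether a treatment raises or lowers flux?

Best answer: Calculate the loss of each colour on its own. Many people divide GFP by mCherry, but mCherry is itself degraded and can decline nearly in step with GFP during the first six hours. Division then conceals induction. It can also conceal an inhibitor that raises both signals.

You will need a second line expressing mCherry-GFP without LC3, treated identically, to correct for nonspecific effects. Use these formulas:

- For each line and channel, F = treated median / same-plate vehicle median.
- For each channel, R = F(LC3 line) / F(second line).
- Autolysosome formation equals 1 − R(GFP).
- Degradation equals 1 − R(mCherry).

Positive values mean activation, and negative values mean inhibition. Set cutoffs from the spread of vehicle wells in three or more independent experiments. Losing both colours supports complete flux, whereas losing only green suggests that degradation is lagging or limiting. Keep running the cells live, because fixation abolishes the lysosomal pH gradient.

Experience varies among laboratories, so follow both colours through a starvation time course in your line. Wherever you verify that your treatments leave mCherry steady, a per-cell ratio is still a good readout.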